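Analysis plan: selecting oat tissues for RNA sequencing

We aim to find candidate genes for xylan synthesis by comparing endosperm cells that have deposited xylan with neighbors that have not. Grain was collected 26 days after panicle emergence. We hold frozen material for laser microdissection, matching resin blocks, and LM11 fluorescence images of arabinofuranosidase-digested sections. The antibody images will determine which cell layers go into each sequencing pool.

Pools will be assigned only after alkali treatment. Arabinofuranosidase leaves xylan hidden in three to four subaleurone layers, probably through acetylation, so existing images would misclassify them as negative.

We will swell new sections in 2 M urea for 30 minutes, wash, and pilot 0.1 M NaOH for 30–60 minutes at room temperature, adopting the gentlest treatment giving plateau labeling on intact sections. After washing to neutrality, blocking and LM11 labeling, we will compare adjacent enzyme-treated and buffer-treated sections at identical settings. If no layer remains negative, we will redesign the contrast.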